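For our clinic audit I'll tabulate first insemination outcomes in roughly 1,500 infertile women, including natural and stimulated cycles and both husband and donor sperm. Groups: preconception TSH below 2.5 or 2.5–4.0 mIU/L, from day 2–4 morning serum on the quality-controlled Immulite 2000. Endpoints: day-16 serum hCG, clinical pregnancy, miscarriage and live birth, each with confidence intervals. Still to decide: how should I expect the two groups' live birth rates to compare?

I start from the physiology. Both groups have TSH within the usual reference range, where free thyroxine is generally adequate, so I see little reason for implantation or early pregnancy to differ much.

If the audit gave a wrong answer despite perfect assay controls, where would I look? Those controls can't see what happened after the result was reported. Women above 2.5 mIU/L might have been given levothyroxine, hiding a disadvantage. For that to change my expectation, there would have to be a substantial untreated penalty and treatment of a large share of the group. The first is unlikely at these concentrations, though prescriptions are easy to check.

Could one TSH measurement put women in the wrong group? Some near 2.5 would cross the line on retesting, and ovarian stimulation can raise TSH later. However, morning sampling on days 2–4 standardizes the baseline well. The remaining variation would blur a small difference, but it is unlikely to erase a large one.

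I also consider the mix of patients, because age, donor sperm and stimulation affect success. Even a ten-point excess of donor cycles in one group, with donor cycles succeeding ten points more often, would shift its overall rate by only one point. TSH is unlikely to sort patients much more strongly than that, and an adjusted comparison would show it.

I would therefore expect similar live birth rates, very roughly 10% per first insemination in each group, with no meaningful disadvantage at 2.5–4.0 mIU/L. If about a quarter of the women are in the higher group, the 95% confidence interval on the difference will extend roughly 3.5 to 4 percentage points either way and will probably include zero. That would argue against a large penalty while leaving a small one possible.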